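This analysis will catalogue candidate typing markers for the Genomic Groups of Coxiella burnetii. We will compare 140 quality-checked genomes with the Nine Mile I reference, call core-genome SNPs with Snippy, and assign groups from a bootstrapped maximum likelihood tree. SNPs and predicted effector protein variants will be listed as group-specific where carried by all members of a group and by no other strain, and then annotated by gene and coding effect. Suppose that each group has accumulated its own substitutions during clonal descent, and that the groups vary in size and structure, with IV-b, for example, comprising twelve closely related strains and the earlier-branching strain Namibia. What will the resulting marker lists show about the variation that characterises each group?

Under clonal descent, a substitution is inherited by every strain below the branch on which it arose. Requiring a marker in all members and no outsiders therefore selects changes on the single branch leading to the group's common ancestor. Anything that arose after the group's first internal split is excluded.

Does that omit enough to affect our reading? For a compact group on a long branch, it omits little. In IV-b, however, the qualifying branch ends where Namibia diverges. Every substitution acquired between that split and the ancestor of the other twelve will be rejected, although it is unique to, and present in, twelve of the thirteen strains. Their close relationship and Namibia's earlier divergence mean that this could be a substantial set, including effector changes. If the branch before Namibia is short, IV-b could appear to have few markers despite containing a very distinctive lineage.

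We will therefore map variants onto the tree, list IV-b markers with and without Namibia, and treat other deeply divided groups likewise. Counts will be read against branch lengths and group membership.

The strict lists will provide valid candidate markers for each whole group as sampled, but will understate the characteristic variation of groups with an early-branching member. For IV-b, they will show only what Namibia shares with the rest, and the signature of the twelve-strain cluster will appear only in the additional list.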